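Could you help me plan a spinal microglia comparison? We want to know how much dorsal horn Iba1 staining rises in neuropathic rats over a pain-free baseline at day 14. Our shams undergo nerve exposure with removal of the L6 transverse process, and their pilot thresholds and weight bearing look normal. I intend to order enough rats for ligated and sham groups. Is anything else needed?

Add age-matched naive rats and collect their tissue. Your shams may still overreact to painful forces despite passing both checks. Residual surgical effects could shrink your Iba1 contrast, although that masking is unproven.

Test both hind paws in all groups preoperatively and before collection. Apply ascending filaments from 0.008 to 100 g, five times each, at least five seconds apart. Score no response as 0, slight contraction as 1, withdrawal as 2, moving away as 3, and licking or biting as 4.

Interpolate the preoperative force at which each paw averages 1.2. From there to 100 g, calculate the area under max(mean score − 1.2, 0) for both sessions on the same force scale. Subtract the preoperative area, set negatives to zero, and retain the signed values for inspection.

Compare operated sides using Kruskal-Wallis and Dunn's tests. Ligated rats should score high, with no excess in opposite paws. Unless the sham-naive confidence interval excludes a meaningful excess, judged from naive retest variability, label shams surgical controls or consider day 28. Reports of lingering hyperalgesia are mixed, so verify it in your cohort.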